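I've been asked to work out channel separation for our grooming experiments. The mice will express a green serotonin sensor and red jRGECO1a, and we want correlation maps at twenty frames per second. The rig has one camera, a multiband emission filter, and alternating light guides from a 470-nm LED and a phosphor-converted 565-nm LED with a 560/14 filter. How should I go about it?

Nothing on the detection side distinguishes the indicators. When a reading can't tell contributors apart, all of it gets assigned to the expected one, and a plain blank gives no warning. I remember that spores almost devoid of dipicolinic acid can look normal by ultraviolet absorbance, because something unidentified absorbs in its place.

For me, the equivalent would be a red frame with signal even where there is no red indicator. The serotonin sensor could supply it, flattening calcium ΔF/F and painting extra correlation onto our maps. Unmixing would then subtract some green signal from itself.

Could that LED excite it? Yes, because phosphor-converted 565s also peak near 425 nm, where the bandpass may leak. I don't know how much ours passes. I'll mount a 450-nm longpass in that path first, then check whether it dims a green-only specimen by more than ordinary transmission loss. Once red frames are clean, I'll measure the crosstalk ratio C with purified red protein and, if needed, calculate F470 − C × F565.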